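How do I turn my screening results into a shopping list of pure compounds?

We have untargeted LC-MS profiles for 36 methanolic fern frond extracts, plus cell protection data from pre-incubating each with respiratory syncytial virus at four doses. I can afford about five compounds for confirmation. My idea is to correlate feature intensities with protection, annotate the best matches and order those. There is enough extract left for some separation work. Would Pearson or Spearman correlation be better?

Subtract the protection expected from pheophorbide A before you pick any features. Green tissue extracts usually carry this chlorophyll product, and around a part per thousand can account for strong activity against an enveloped virus, even with dark incubation. Either correlation could therefore sell you five bystanders that happen to track it. Dropping all pigment-positive samples would probably gut your collection.

1. Buy authentic pheophorbide A and quantify it in each extract by HPLC at 650 nm.
2. Test it with your own virus, cells and lighting in three independent runs. Use up to twenty concentrations, closely spaced where the response climbs. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), with slope h.
3. For every dose, compute c = dose × pigment mass fraction and excess = observed protection − P(c). Excess is the activity your purchases need to explain.
4. Judge each extract at its lowest strongly protective, non-toxic dose, provided the response is dose-dependent. Retest more dilute if P approaches 100%, since saturation conceals other actives. Check uninfected viability too, as toxicity can give negative excess and metabolic stimulation can give protection over 100%.
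5. Retain extracts above 80% protection whose excess is significantly positive given both assay and prediction error. Estimate noise from controls, starting at roughly ten percentage points. If too many pass, sort by excess, then by lower effective dose.
6. Split the leaders between ethyl acetate and water, then fractionate. Remeasure pigment and excess at both stages, because it collects in certain fractions.
7. Find LC-MS features enriched in fractions with excess relative to their inactive neighbours. Order and test those candidates.

Budget for disappointment. The remainder may come from tannins, other chlorophyll derivatives or synergy, and this route has no established record of finding new antivirals. Reports from different labs are mixed, so use step 2 to verify that it applies to you. If the standard does nothing at the levels in your ferns, the adjustment will barely matter.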